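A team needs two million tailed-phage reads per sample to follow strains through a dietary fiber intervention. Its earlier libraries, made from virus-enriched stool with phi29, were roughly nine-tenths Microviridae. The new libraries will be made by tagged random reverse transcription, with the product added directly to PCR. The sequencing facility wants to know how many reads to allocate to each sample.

Let N be total reads, v the viral fraction, m the Microviridae share of viral reads, and t the tailed-phage share of the remainder. Useful reads equal Nv(1 − m)t, so a target of T requires N = T / [v(1 − m)t].

The crucial input is m. Dropping phi29 seems to justify a small value, but this workflow recovers single-stranded DNA even without a second-strand reaction. Plausibly, reverse transcriptase copies that DNA and residual tagged primer completes it during PCR. Therefore, start with m at least as high as before.

Suppose v and t are both 0.8. Assuming m = 0.1 gives about 3.5 million reads, whereas m = 0.9 requires about 31 million, and m = 0.95 doubles that. The optimistic order would deliver roughly a tenth of the target or less.

Evidence is sparse and laboratories disagree, so estimate all three fractions from a shallow run on your own donors before ordering. These fractions describe the libraries. Actual abundance needs a separate check, such as quantitative PCR on unamplified extract.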